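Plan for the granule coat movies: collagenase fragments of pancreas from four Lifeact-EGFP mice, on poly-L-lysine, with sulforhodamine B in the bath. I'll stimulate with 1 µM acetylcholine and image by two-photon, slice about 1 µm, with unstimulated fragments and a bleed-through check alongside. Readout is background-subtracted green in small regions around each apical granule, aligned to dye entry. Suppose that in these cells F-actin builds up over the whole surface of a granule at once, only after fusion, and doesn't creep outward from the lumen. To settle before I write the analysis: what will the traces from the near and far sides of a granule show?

I'll start with the actin and follow it to the trace. Fusion lets sulforhodamine into the granule, marking time zero, and cytosolic actin then polymerises over its surface. Lifeact-EGFP moves from the free pool onto those filaments. Could it miss them, or gather elsewhere? It does label some filaments poorly, such as those saturated with cofilin, and its unbound pool gives a diffuse glow. But to invent a delay between the sides, it would have to overlook one half of a fresh coat for seconds. It exchanges quickly and diffuses across a micron in a small fraction of a second, so that is unlikely. The free pool mostly adds baseline.

Next the bound probe becomes photons, some of which land in the wrong region. The granule is roughly a micron across and lateral resolution is roughly 0.4 µm, so the sides blur somewhat but remain distinguishable. The slice leaves out some of the top and bottom of the coat, costing both sides similarly. The near region also collects light from the bright subapical actin web. That raises its baseline, but could only mimic an earlier onset if the web itself brightened or moved appreciably at fusion, which I'd see in the adjacent lumen wall.

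Finally the photons become a number. Red leaking into green would give a step at dye entry, which the bleed-through check covers. Background subtraction leaves the web's contribution behind, so I'd subtract each region's own prefusion level and scale to its own plateau. Dividing by baseline would make the near side look artificially weak.

I expect both traces to stay flat until dye entry, then rise together after any short shared delay, with no consistent near-to-far lag. The near side will probably start brighter, but the normalised curves should overlap within noise.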